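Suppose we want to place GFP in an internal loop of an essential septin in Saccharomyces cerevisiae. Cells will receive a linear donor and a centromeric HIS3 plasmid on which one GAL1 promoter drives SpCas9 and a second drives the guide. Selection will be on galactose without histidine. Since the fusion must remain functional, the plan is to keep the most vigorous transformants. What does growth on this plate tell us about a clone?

The plasmid contains the same promoter twice, and yeast recombines repeats readily. The picking rule follows from that.

First, the plate demands HIS3 and does not demand GFP. Second, recombination between the GAL1 copies deletes the Cas9 cassette and leaves HIS3 working. Third, a cell that loses Cas9 before editing survives with its original septin gene. Such cells form large colonies, perhaps by avoiding a break-induced arrest or perhaps by saving the expense of nuclease production. I would favour the second explanation if an intact plasmid making a noncutting Cas9 kept colonies just as small.

Choosing for vigour therefore enriches for failures, and only around 5% of large colonies are edited. Among small ones, a good guide gives up to 90%. Nor does smallness here show that GFP damages the septin, because clones with harmless insertions also start small and grow normally after losing the plasmid.

We should take small colonies, confirm the insertion by PCR across the site and sequencing, and judge the fusion's fitness only in plasmid-free cells.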